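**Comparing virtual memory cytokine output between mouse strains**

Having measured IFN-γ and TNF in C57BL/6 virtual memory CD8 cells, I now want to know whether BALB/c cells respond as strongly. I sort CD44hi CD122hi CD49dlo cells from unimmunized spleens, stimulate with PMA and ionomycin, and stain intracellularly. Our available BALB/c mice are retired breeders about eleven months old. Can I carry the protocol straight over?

**Best answer**

Change the sort first. In C57BL/6 mice, a sizable part of that gate consists of Ly49+ CD8 Tregs, and the Helios+ ones make hardly any IFN-γ or TNF. A weaker response could simply mean more Tregs in the well. Their share is not fixed: in contrast to Ly49− virtual memory cells, they are most abundant at about your breeders' age and appear not to rely on T-bet.

Use mice matched for age and breeding history, and repeat both strains. Add 14B11 in a separate color, sort the gate into Ly49− and Ly49+ fractions, and stimulate equal numbers. Compare the Ly49− responses, and record the proportions for each donor.

Treat BALB/c as unvalidated, because Ly49 receptors differ among strains and results are already mixed across labs. In a pilot, check antibody staining on NK cells against naive CD8 cells, then confirm that Helios is concentrated in the Ly49+ fraction. If many Helios+ cells remain on the negative side, try Ly49A and Ly49G2 antibodies that recognize the BALB/c alleles before claiming a strain difference.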